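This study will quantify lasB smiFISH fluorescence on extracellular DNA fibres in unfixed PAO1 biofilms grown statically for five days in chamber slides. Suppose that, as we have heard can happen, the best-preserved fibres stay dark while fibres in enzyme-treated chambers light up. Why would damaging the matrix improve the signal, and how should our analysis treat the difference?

Intact DNA restricts probe binding. In this system, lasB probes leave undigested fibres blank and label those partly digested with DNase I. Intensity climbs with dose up to 0.1 mg/mL, where the gain is roughly fivefold.

At least some matrix RNA is complexed with extracellular DNA, including as RNA:DNA hybrids. The likely explanation is that cutting the DNA uncovers mRNA held in those complexes, although this mechanism is unproven. A less likely possibility is that the probes bind newly exposed single-stranded DNA. Our procedure therefore pairs digestion with a control for DNA binding.

1. We will assign chambers from each culture to digestion with antisense probes, digestion with sense probes, or no digestion with antisense probes. All will remain unfixed and unpermeabilised.
2. The first two groups will receive 0.1 mg/mL bovine pancreatic DNase I for 30 minutes at 37°C, followed by a rinse. Detection depends on this step. The fibres remain visible, though they can look fainter and more broken.
3. Every chamber will equilibrate in fresh 40% formamide in 1× SSC for 15 minutes at 22°C, then hybridise overnight at 37°C with primary probes pre-annealed to fluorescent FLAP oligonucleotides.
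4. After washing, we will stain with 2 µM TOTO-1 for 15 minutes. Imaging settings will be shared across groups, with contrast set on fibres rather than dead cells.
5. We will compare fibre intensity between the two digested groups. Sense probes can reveal binding to the gene's own DNA, which scrambled and FLAP-only controls cannot. If sense and antisense labelling are similar, we will not attribute the signal to mRNA.

We will describe the increase as signal gained after digestion, with unmasking offered as its probable cause. Native structure will be assessed in the undigested chambers, and lasB localisation will be measured in the digested ones.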